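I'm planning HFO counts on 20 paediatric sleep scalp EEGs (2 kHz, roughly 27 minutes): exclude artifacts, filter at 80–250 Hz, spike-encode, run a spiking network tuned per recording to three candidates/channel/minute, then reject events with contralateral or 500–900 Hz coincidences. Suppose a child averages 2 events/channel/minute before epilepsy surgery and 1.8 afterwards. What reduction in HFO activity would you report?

Going from 2 to 1.8 looks like a 10% reduction. I might wonder whether another detector would rank these recordings differently, but there is a more basic issue in how this one is set: you tune each recording to three candidates per channel per minute.

That means both recordings enter the rejection stage with the same rate, whatever the child's brain is doing. If surgery removed nearly all the real HFOs, the tuning would raise the sensitivity until background fluctuations filled the quota. Would the rejection rules remove those? They catch bilateral events and broadband artifacts such as muscle activity, but local noise in the 80–250 Hz band can pass both.

So your numbers tell me that about 67% of candidates survived rejection before surgery and 60% afterwards. That could happen with a huge fall in true HFO activity, or with no fall and slightly more muscle artifact. Longer recordings or more children wouldn't restore what the tuning has removed.

I'd rerun the raw data with one fixed setting, chosen on separate recordings, or with a threshold tied to background noise in event-free stretches and no target event rate. Then I'd compare matching channels and sleep stages, and review a sample of detections blind.

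From the present numbers, I wouldn't report any reduction, or an absence of one. The 10% doesn't measure the change in HFO activity.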